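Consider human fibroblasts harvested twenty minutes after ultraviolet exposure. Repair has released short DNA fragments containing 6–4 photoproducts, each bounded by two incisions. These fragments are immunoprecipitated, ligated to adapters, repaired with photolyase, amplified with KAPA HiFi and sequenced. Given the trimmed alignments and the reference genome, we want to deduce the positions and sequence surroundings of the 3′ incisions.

Ligation is incomplete, so some fragments lack a 3′ adapter. KAPA HiFi can still copy them from insert bases matching the adapter's beginning. Trimming removes that match, so the read ends prematurely, nearer the lesion, with the match immediately downstream in the genome. Counting raw ends therefore manufactures a motif.

This gives the test. At each length, compute E = m/p, where m is the fraction of reads followed on their strand by the adapter's first three bases, and p is the product of those bases' background frequencies. If E climbs well above one in shorter reads, exclude matching reads of every length, and matching background sites, before counting incisions.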